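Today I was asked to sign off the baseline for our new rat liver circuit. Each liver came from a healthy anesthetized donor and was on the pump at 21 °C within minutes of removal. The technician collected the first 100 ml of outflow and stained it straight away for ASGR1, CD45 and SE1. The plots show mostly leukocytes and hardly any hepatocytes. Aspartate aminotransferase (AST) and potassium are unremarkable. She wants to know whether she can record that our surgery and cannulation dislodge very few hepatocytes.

Livers severely injured by cold storage shed most of their intact hepatocytes later in perfusion, so their first outflow can look deceptively clean. If these organs had spent days on ice, I would want the perfusate accumulated over three hours of recirculation before interpreting a low count, especially with high AST and potassium.

These livers, though, went from donor to pump in minutes. There was no storage period to cause that injury, and the chemistry gives no hint of hidden cell lysis. Mostly leukocytes with a trace of hepatocytes is what a fresh liver should release. The first outflow also suits her question, which concerns cells knocked loose during handling.

I will therefore use the samples she has. I will gate whole nucleated cells, count the ASGR1-positive events lacking CD45 and SE1, divide by the nucleated total and multiply by 100. The absolute numbers will go in the record too. She can enter the result as low initial hepatocyte shedding, and no additional collection is needed.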